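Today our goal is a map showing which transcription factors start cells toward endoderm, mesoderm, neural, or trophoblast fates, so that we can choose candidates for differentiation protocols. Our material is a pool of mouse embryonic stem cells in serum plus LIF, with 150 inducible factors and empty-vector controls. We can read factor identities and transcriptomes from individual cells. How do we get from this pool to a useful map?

The map depends above all on when you harvest. A long induction sounds attractive, but potent factors rewrite expression in 12–24 hours. Their cells then divide less and die more, so a late map can lack a lineage's best drivers. Relative representation falls roughly as exp(−Δr × t), where Δr is the net growth deficit and t is time. One lost doubling per day leaves an eighth after three days.

First, plan the main collection for about 24 hours.

Second, verify that choice by inducing several known strong and weak factors separately. Record markers, cell numbers, and death at 12, 24, 48, and 72 hours, and take the earliest clear response.

Third, put any additional collection near 72 hours for slow factors, retaining all early hits. Depleting SSEA-1-positive cells might help at that stage, but this is untested, so keep unsorted controls.

Fourth, remove the screened factors' own genes and calculate about 50 principal components. Find each cell's distance, d, from the control centroid. Its score is (d − mean)/SD, using the mean and standard deviation of the control distances. Test each factor against controls by Mann–Whitney, requiring adjusted P < 0.01. Repeat with pluripotency and lineage gene sets to build your map. Distance has no direction, so check whether those genes rise or fall.

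Fifth, list cell counts with the scores and retest dwindling factors alone. Disappearance does not show that their cells reverted.

Sixth, assess commitment by withdrawing the inducer and profiling on day 7. Three days of induction is a reasonable starting point for potent factors, and even one may leave lasting changes.

Your map will show programs beginning, rather than mature cell types. The evidence behind this timing is narrow, so repeat the pilot for other cells, slower induction systems, media that support differentiated cells, or questions about maturation.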